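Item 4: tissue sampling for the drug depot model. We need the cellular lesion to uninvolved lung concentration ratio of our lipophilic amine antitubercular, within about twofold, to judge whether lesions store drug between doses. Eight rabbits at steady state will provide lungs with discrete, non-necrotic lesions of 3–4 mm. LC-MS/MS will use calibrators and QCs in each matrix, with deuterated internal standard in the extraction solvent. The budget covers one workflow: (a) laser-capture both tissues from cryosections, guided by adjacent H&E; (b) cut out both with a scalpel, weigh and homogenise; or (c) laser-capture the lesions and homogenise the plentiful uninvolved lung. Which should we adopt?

A high lesion to lung ratio would fit a lipophilic amine accumulating in macrophage lysosomes, so I would be inclined to believe it. What else could produce it? Laser-captured samples are normally too small to weigh, and their amount is inferred from area times section thickness. That works reasonably for a solid cellular lesion, but much of an outlined region of uninvolved lung is airspace. Equal drug concentrations per gram could therefore appear as severalfold lesion enrichment, depending on inflation. Option (a) looks even-handed while risking an error beyond the twofold allowance. Matrix calibrators and deuterated standard deal with analytical response, but cannot correct the amount of tissue assumed to be in the tube.

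Option (c) avoids most of that by weighing the lung. However, it divides a concentration based on section volume by one based on wet mass, so errors in thickness, collection and extraction from sections affect only the numerator. That might be tolerable if I needed microscopic resolution, but these lesions have no necrotic core to separate from a cellular rim, and the model needs their average concentration.

Now I picture a ratio near one from option (b). Could the scalpel have diluted away a real depot by including surrounding lung? A 3 mm lesion with a quarter-millimetre shell attached is still about 63 percent lesion by volume, and more by mass if the shell is aerated. A true ratio of five would read about 3.5 or better, within tolerance and still clearly enriched. Discrete lesions of this size should permit that trimming. Homogenising destroys lysosomes, but their drug remains in the sample being extracted. Conversely, a high ratio from weighed pieces could not be blamed on air, which adds essentially no mass.

Timing could still mislead, since even at steady state a ratio near the peak may reflect delivery more than retention. We should adopt (b), cutting out, weighing and homogenising both tissues, with the lesions trimmed closely and the lungs collected at the end of a dosing interval.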